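Does a product of the right size prove the right reaction? When reverse transcriptase jumps from one template to an intended acceptor, it makes a longer DNA. Jumping to another copy of the first template can give the same length, so counting the band overstates acceptor switching. Any measurement of size pools different routes to that size.

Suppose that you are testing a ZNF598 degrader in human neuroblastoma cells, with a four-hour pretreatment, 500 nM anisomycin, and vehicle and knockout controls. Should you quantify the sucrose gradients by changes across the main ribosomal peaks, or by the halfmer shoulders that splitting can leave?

The shoulder, like the band, records only size. It contains mRNAs with an extra 40S, whether left by splitting or, possibly, stalled during initiation. Counting them all understates inhibition. Unlike the DNA, they need not differ in sequence, so change the readout.

Anisomycin-induced halfmers persist without ZNF598, whereas the movement of polysomes into 60S and 80S is suppressed.

1. Profile all three groups with and without anisomycin.
2. Express polysomes, 60S and 80S as fractions of ribosomal absorbance, listing halfmers separately.
3. Calculate each Δ as treated minus unstressed.
4. Calculate percentage inhibition as 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout).
5. Average measurements whose control separation exceeds noise, checking that they agree, since this score needs validation for degraders.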